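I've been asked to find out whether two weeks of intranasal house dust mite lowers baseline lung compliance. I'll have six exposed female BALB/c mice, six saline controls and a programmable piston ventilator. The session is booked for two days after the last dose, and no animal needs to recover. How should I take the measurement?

Compliance is a slope on a curve, so I have to choose where to start and how far to travel. Whenever a response is nonlinear and depends on history, that choice can decide whether two groups differ at all.

I couldn't deduce the sizes, but they're known for this model. Oscillometry shows a deficit near 3%, and a 3–40 cmH₂O loop about 6%. With six per group, I'd very likely miss either and call the lungs normal. Starting from airless lungs reveals about 35%, probably because every lung then begins at the same air volume.

So I'll use the full-range maneuver, for which six should suffice. It's terminal and goes last. Under deep anesthesia, I'll ventilate with pure oxygen for about five minutes, occlude for five, inflate slowly to 40 cmH₂O and deflate to −10. After checking for leaks and incomplete degassing, I'll fit every deflation limb over the same 3–7 cmH₂O window.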